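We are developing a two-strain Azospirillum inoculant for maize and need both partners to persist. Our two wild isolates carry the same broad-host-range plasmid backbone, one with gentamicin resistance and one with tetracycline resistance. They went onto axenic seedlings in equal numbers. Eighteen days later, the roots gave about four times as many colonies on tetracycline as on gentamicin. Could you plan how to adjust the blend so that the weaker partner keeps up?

Before changing the blend, establish whether that partner is actually scarce. The roots had no antibiotic, and any cell that dropped its plasmid is invisible on both of your plates. Sharing a backbone does not cancel the error, because retention depends on the host strain, even for vectors with RK2 par genes.

Inoculate seedlings with each marked isolate separately and harvest on day eighteen. Spread the washes on antibiotic-free medium, then patch at least 100 colonies per isolate onto the matching antibiotic. The proportion growing is that isolate's retention. About 20 unselected generations in broth will give an earlier warning, but use the root values for any correction.

If both values are near 100%, the imbalance is real and you can try new proportions. If either is low, plate the mixed root wash nonselectively and identify the marker-free colonies by strain-specific PCR, since they could belong to either partner. Without PCR, estimate each population by dividing its resistant count by its own retention. Divide the corrected final ratio by the corrected starting ratio, and reformulate only if a disadvantage remains.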